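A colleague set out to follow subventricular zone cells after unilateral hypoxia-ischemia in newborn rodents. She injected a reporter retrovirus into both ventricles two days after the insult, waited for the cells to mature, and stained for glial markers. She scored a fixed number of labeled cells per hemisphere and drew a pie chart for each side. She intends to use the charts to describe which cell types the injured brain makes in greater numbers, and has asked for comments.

Scoring a fixed number conceals the likelihood that the injured side has fewer labeled cells overall. Retrovirus mainly marks dividing progenitors, and these are probably still depleted at two days, despite expansion of the hardier stem cells. She should recount all labeled cells in matched sections, since the deficit is too thinly documented to assume its size. Multiplying each hemisphere's total by its fate fractions gives counts she can compare. If the injured total were half the other, a slice of the pie would have to more than double to represent a gain.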